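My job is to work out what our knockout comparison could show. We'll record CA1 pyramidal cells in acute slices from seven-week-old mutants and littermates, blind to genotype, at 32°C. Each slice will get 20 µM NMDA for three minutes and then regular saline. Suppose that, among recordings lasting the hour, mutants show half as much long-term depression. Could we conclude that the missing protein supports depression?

I keep returning to the switch back to saline. We assume it ends the stimulus equally for every cell. But when an agent is slow to leave, and responding to it makes a cell respond more, the effective exposure depends on the cell. Some may be pushed beyond recovery, and those never enter the final average.

That outcome does occur in these slices: our dose, merely washed out, can depolarize neurons permanently. Probably residual NMDA sustains current through receptors that depolarization has unblocked. If the knockout changes vulnerability, we'd be comparing differently selected survivors. I can't predict the direction of that bias, and blinding won't remove it. Weaker depression in mutants would be suggestive, but I couldn't separate a plasticity defect from a difference in who survived.

To make the result interpretable, I'll cut the stimulus off with the antagonist APV, 100 µM for five minutes, timed to arrive the moment NMDA delivery finishes. All solutions will contain 1.3 mM magnesium and 1 mM ascorbate. Normal cells should still show about 30% depression this way. Each genotype needs its own APV-only controls and a tally of cells that don't repolarize. I'll trust a genotype difference if it persists with this chase and both groups recover reliably.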